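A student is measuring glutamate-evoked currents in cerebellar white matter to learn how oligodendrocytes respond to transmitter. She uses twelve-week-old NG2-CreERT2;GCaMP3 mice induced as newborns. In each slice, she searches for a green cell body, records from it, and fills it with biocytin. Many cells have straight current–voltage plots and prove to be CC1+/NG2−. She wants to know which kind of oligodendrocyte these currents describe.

The answer follows from the three filters that each cell has passed.

First, it had to carry the reporter. Recombination in precursors is inherited by their descendants, so after twelve weeks the labeled pool includes precursors, differentiating cells and myelinating cells. Considering only this filter makes "mature" seem a safe answer.

Second, it had to stand out from the background. Native GCaMP3 fluorescence falls during maturation, so this filter preferentially removes myelinating cells.

Third, it had to be linear and CC1+/NG2−. This removes precursors, which are NG2+/CC1− and show rectification and sodium currents, but admits both later stages about equally.

Expressing this as odds of myelinating to differentiating cells gives

odds in recordings ≈ odds in labeled tissue × relative chance of being seen and patched.

The third filter drops out because it favors neither stage. Age increases the first factor, but a very small second factor can overwhelm it. Her default should therefore be "differentiating (putatively premyelinating) oligodendrocytes, selected by live fluorescence."

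To go further, she needs a feature that differs between the remaining stages, namely myelin sheaths.

1. She should stain the fills for myelin basic protein (MBP), allowing four nights in primary antibody with 1% Triton.
2. She should confirm that adjacent myelin is labeled at each cell's depth, or a negative will mean nothing.
3. She should trace branches through optical sections roughly 0.3 µm apart, since crowded myelin overlaps them in projections.
4. She should classify ramified, MBP-negative cells as premyelinating, and cells continuous with MBP+ sheaths as myelinating.

The second factor has no established value, and the qualitative evidence from cortex may not carry over fully to cerebellum. She can test it by asking whether anti-GFP reveals myelinating cells in fixed sections that native fluorescence misses. If it does, recording their currents calls for a reporter confirmed to remain bright at that stage.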